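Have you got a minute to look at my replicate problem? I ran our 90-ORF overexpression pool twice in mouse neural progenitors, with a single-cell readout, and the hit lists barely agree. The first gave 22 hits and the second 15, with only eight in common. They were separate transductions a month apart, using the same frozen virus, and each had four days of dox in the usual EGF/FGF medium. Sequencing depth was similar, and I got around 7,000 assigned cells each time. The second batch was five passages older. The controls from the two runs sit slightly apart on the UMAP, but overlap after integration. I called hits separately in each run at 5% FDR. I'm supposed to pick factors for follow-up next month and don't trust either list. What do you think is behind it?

My best bet is limited power, exaggerated by comparing two thresholded lists. You average under 80 cells per ORF, and many will have far fewer. If each run detects a real effect half the time, only about half of one list will appear on the other, which is what you have. The small UMAP offset is ordinary and wouldn't worry me.

The quickest test is to take each ORF's responding genes from run one and plot their fold changes against run two, then do the reverse. Use unintegrated counts and each run's own controls, because integration can remove real effects. The eight shared hits show you what good agreement looks like.

- If the 21 unshared hits move the same way in both runs and miss where they have fewer cells, it's sampling, and a joint analysis will recover many.
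- If effects are consistently smaller in run two, suspect weaker induction. Compare transgene counts per cell, and use fresh dox next time.
- If particular factors change behaviour despite good coverage and expression, the older cells may respond differently, as progenitors tend to become more gliogenic with passage. Compare cell cycle and glial markers in the controls, and fix the passage window in future.
- If the unshared hits show no agreement at all, suspect false positives from treating cells as independent replicates. Run random sets of control cells through your pipeline as fake ORFs, and recalibrate if they score.

For picking factors, sum counts by ORF and run, fit them together in edgeR or DESeq2 with run as a covariate, and rank by effect size and consistency. I'd start cloning or making virus for the eight shared hits now, then add the best four to six from the joint ranking. Test them individually in three independent transductions of early-passage cells, with a control vector and qPCR or bulk RNA-seq. I'd only rescreen if agreement is poor even among well-covered ORFs, aiming for about 200 cells each.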